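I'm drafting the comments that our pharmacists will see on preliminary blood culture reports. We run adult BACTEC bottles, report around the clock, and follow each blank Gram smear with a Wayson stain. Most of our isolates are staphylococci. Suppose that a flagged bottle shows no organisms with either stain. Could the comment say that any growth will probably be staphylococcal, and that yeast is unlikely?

Your comment would count the second look as fresh evidence, although it is made in much the same way as the first. When checks share a dependency, a failure there carries through all of them. People classifying freshwater bacteria meet this when several tree-building methods return the same wrong genus, because each was fed the same faulty sequence alignment.

For you, the common dependency is getting recognisable cells onto a slide. An organism that tends to fail that step will be overrepresented after two blank smears, and your wording would reassure pharmacists about it. Which organism that is has to be learned from cultures, and it turns out to be yeast, perhaps because its cells are few or clumped.

So no, don't say that. Most such bottles grow nothing, but among those that do, expect roughly half to yield yeasts, chiefly Candida albicans. That figure rests on one centre. Write "No organisms seen; candidemia not excluded; subculture pending." Before adding probabilities, link at least a year of original smear readings to final identifications. For each group, calculate the fraction of Gram misses that Wayson rescues and the fraction of all its isolates that both stains miss.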